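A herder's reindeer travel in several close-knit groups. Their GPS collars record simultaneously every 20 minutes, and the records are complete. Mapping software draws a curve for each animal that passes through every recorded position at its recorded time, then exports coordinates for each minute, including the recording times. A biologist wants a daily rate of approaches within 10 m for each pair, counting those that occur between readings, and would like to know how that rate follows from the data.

Start with the measurement. A fix for animal i at time t is yᵢ(t) = xᵢ(t) + eᵢ(t), where x is the true position and e is GPS error. Call the exported curve pᵢ(t).

First, define the raw score. For animals i and j at fix time tₖ, let Rₖ = 1 if |yᵢ(tₖ) − yⱼ(tₖ)| ≤ 10 m, and zero otherwise. This overlooks meetings that fall wholly between fixes.

Second, score the curves. At each minute, let c(t) = 1 if |pᵢ(t) − pⱼ(t)| ≤ 10 m, and zero otherwise.

Third, restore the original time scale. Summing minutes would give twenty times as many chances to score. Instead, let Cₖ be the maximum of c(t) over the twenty minutes beginning at tₖ.

Fourth, consider whether an observed contact can disappear. At a fix, write pᵢ = yᵢ + dᵢ, where d is the curve's displacement. The predicted separation is then |(yᵢ − yⱼ) + (dᵢ − dⱼ)|. When animals are smoothed independently, the second term can carry companions beyond the threshold and keep them there for a whole window. Group-mates may then lose more contacts than they gain, and each pair needs checking against its raw rate.

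Here the curves pass through simultaneous fixes, so both displacements are zero at every tₖ. Hence c(tₖ) = Rₖ, and because each window includes its fix, Cₖ ≥ Rₖ. No pair can lose an observed contact, however closely the reindeer travel, and a check for losses is unnecessary.

Finally, calculate the rate in the ordinary way as ΣCₖ/D, where D is the number of days both animals were tracked. Use it for pairs within and between groups, and report it as estimated contact windows per day, since the positions between readings were not observed.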